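When does an encouraging sign promise too much? Bacteria with damaging edits in essential genes can remain detectable after editing, probably because spare enzyme capacity postpones the harm. They vanish with further growth, so sequencing early exaggerates how many mutations a gene tolerates.

Likewise, malaria cysts in a mosquito's gut suggest that it will become infectious. Yet in hot conditions many infections never reach the salivary glands, and gut counts run far too high. Both observations precede a requirement that can still fail.

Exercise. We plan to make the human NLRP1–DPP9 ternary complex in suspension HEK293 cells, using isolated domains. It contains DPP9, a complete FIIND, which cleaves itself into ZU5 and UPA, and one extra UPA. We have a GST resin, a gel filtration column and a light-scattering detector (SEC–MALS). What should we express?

Solution. Expressing only FIIND and DPP9 would trust an early event, cleavage, to deliver a later one, release. Copurification would then be our gut count, and would overstate complete assembly.

In insect cells, cleaved FIIND can stay tightly assembled, freeing too little UPA. It still passes pull-down and gel filtration with DPP9, but the weak pair separates during SEC–MALS. Suspect the same in HEK293 cells, although laboratories' results are mixed even in the original system. Waiting helps with the bacteria, but here we must supply a part.

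Express GST–FIIND, DPP9 and a third construct, SUMO fused directly to UPA at residue 1213, so that cellular proteases expose its native N-terminus. Check preparations with and without it by SEC–MALS. Bare DPP9 dimer weighs about 200 kDa, whereas ternary complex should give a leading peak of 250–265 kDa.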